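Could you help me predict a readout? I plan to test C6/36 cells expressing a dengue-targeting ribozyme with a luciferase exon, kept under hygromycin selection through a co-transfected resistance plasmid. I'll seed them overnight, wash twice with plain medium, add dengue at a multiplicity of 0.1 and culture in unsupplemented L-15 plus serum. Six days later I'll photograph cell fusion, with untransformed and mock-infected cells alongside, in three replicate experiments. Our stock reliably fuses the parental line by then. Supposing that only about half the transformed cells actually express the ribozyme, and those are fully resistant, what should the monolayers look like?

Let's imagine that we get a misleading photograph even though the parental cells fuse and the mock wells look healthy. One route is false protection from hygromycin, a translation inhibitor that only the transformed cells have encountered. To suppress fusion, enough would have to persist to hold the virus back for six days. But we wash twice, culture without drug and use cells that inactivate it by phosphorylation. Carryover should be far too small to matter.

The other route is that we misread the amount of fusion as the fraction of susceptible cells. At a multiplicity of 0.1, roughly a tenth of the cells meet virus initially, and half of those support it, leaving about 5% productively infected. Their progeny travel through the medium, so resistant neighbours cannot wall them off. Halving the susceptible population slows amplification, but six days allows several rounds, and we should expect most susceptible cells to be reached.

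Then we need to consider contacts. In a well-mixed monolayer, only about a quarter of neighbouring pairs would both be susceptible, which tends to make syncytia smaller. On the other hand, resistance to replication does not necessarily prevent a cell from being drawn into a neighbour's syncytium. These effects pull in opposite directions and make the fused area a loose measure of protection, but neither should remove the fusion.

We should therefore expect partial protection: obvious, patchy syncytia among areas of normal-looking cells, probably smaller or less extensive than in the heavily fused parental wells, with none of this in the mocks. The fused area need not be exactly half, and it may approach the parental level if resistant cells are readily recruited. Residual fusion would be entirely consistent with a ribozyme that fully protects every cell expressing it.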